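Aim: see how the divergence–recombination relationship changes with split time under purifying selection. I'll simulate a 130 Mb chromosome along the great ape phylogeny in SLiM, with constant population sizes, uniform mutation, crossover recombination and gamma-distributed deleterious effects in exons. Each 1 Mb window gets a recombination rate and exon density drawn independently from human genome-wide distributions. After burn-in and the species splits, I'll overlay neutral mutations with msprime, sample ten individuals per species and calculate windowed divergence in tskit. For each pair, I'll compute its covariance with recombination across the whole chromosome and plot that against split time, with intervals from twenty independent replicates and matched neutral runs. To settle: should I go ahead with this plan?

It helps me to split divergence into the mutations accumulated since the species separated and the diversity present in their ancestor. Background selection reduces ancestral diversity most where recombination is low, producing a positive covariance. With uniform mutation, later neutral divergence adds the same expected amount to every window, which leaves covariance unchanged. The added noise could dilute a correlation, but covariance avoids that problem.

My main concern is direct constraint. Exon-rich windows accumulate substitutions more slowly, and that deficit grows with split time. If exon density tracked recombination, as it can in real genomes, this could drive the covariance downward or even reverse its sign. Here the two are drawn independently, so that contribution is zero in expectation. Any one draw of 130 windows will have a chance correlation of roughly 0.09 in either direction, but independent replicates of the procedure, each with its own draws, will carry that variation into the intervals.

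I also wonder whether recombination could affect divergence through mutagenesis or biased gene conversion, but uniform mutation and crossover-only recombination exclude both. Overlaying neutral mutations afterwards is valid because they do not alter the genealogies. Incomplete lineage sorting is already represented in the trees, and ten individuals per species is ample for megabase windows. Species pairs share branches, so their points are related, but intervals from whole replicate simulations respect that dependence. The matched neutral runs provide the expected zero baseline.

None of these risks seems likely to mislead for the stated aim, and even a nearly flat relationship would be interpretable under this model. I am fairly confident in the design and would go ahead as planned.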